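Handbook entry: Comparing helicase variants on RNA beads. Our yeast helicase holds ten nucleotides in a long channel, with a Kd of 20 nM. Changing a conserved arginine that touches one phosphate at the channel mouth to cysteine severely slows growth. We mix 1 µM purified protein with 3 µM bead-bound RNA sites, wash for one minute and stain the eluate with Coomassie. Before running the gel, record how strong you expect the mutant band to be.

The usual prediction is a faint band, based on conservation and poor growth. That can underestimate recovery severalfold, because most of the interface remains.

1. Count the remaining contacts. With just one lost at the edge, expect a band near wild type. Expect less if the mutant misfolds.
2. Calculate the fraction bound, because concentrated reagents hide affinity losses. For total protein P and sites R, f = [S − sqrt(S² − 4PR)]/(2P), where S = P + R + Kd. Here, tenfold weaker binding only lowers f from 99% to 91%.
3. Treat washing separately, because it depends on the dissociation rate. Without rebinding, survival over time t is exp(−koff × t). If wild type retains 90%, doubling koff leaves 81%. A faint band needs a much larger change.
4. Normalize bands to input and titrate protein against trace RNA in a gel shift. Similar bands do not prove equal affinity, and results vary between labs, so check your protein.
5. Test partner binding and a serine variant, since lost protein contacts or stray disulfides could explain the poor growth.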